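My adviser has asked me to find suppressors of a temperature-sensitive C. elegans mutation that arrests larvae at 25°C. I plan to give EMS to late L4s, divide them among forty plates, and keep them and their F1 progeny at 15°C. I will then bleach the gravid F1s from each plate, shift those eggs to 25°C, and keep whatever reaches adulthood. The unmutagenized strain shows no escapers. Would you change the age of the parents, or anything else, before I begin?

Keep the late L4 parents and run the selection as you have planned it.

Parental age becomes a concern when dominant mutants are picked by how the F1 itself looks or grows. A base damaged by EMS may not yield a fixed mutation for several divisions. After late exposure, the change can arise in just part of an F1 embryo, rescuing the animal without entering its germ cells. For that design, I would advise treating at about L2.

Your F1s grow at 15°C and face no selection. The eggs you shift are F2s, so a suppressor they inherit has already been transmitted by an F1 germline. That is true of both dominant and recessive suppressors. Younger parents would solve no problem here, and L4s offer a large population of germ cells to mutagenize.

1. Grow the strain at 15°C and collect L4s, which you can recognize by the pale vulval crescent.
2. Expose them to 50 mM EMS for four hours at a permissive temperature. Work in a fume hood and follow your laboratory's procedure for inactivating the waste.
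3. Wash the worms, let them recover, and distribute healthy ones among the forty plates. Keep these pools separate from then on.
4. Raise the F1s at 15°C with ample food and estimate how many become gravid. Twice that number approximates the haploid genomes available for screening.
5. Bleach each pool and shift its eggs to 25°C. Aim for several eggs per F1, since only a quarter of a carrier's offspring will be homozygous. Include an untreated control.
6. Single several adults from each positive pool, because some will be sterile, and retest their offspring at 25°C.
7. Keep one confirmed line per pool. Check that it retains the original mutation, then backcross it to the starting strain and test for dominance.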